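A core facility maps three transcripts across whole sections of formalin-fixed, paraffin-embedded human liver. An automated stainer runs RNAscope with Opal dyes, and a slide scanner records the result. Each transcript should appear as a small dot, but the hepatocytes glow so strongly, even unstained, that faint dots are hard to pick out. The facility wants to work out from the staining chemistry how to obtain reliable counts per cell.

A visible dot requires intact RNA, bound probes, an amplification tree, active HRP and deposited dye that outshines the tissue. Alkaline peroxide photobleaching dims the tissue, but where can it go? Before hybridization it impairs staining, presumably by degrading RNA. After detection it threatens the dyes. Assembled trees survive well enough to give dots, so it belongs after AMP3 and before the first HRP reagent.

There, illuminate slides with white light for 30 minutes in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH, then wash thoroughly. Evidence is limited, so check counts against unbleached sections.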